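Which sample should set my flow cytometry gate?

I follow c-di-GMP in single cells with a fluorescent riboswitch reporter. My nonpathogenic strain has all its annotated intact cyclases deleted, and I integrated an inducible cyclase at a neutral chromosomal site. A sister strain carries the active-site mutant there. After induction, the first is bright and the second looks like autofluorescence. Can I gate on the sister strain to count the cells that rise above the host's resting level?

Best answer: Set that gate with the deletion strain carrying the reporter and an empty cassette at the same site. This is your equivalent of an empty vector. A dead cyclase can pull a near-wild-type pool below detection, so gating on the mutant could count ordinary resting cells as responders.

Run the empty, active and inactive strains together, plus wild type with reporter and empty cassette. Use identical inducer, antibiotics, growth phase and instrument settings. Compare median signals too: active minus empty is the net reporter response, while inactive minus empty reveals what the dead protein does. Signal at autofluorescence means only that c-di-GMP is below the reporter's range.

If the empty-cassette cells glow, they may still have a working source. Look for cyclase pseudogenes whose catalytic domain survives downstream of a premature stop. Test them by expression, then knock out the positives and compare with the immediate parent.

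Reports are mixed and the evidence is thin, so check whether your host behaves this way, ideally also by LC-MS/MS at several times.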